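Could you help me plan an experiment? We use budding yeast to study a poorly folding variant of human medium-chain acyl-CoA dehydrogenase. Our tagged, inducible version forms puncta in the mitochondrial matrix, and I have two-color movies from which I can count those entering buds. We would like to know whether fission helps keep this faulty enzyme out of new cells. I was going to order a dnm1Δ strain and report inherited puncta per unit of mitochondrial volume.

Build dnm1Δ fzo1Δ and make it your main test against wild type. It lacks fission yet stays tubular. Deleting only DNM1 produces nets that collect aggregates, so retention may look intact or even enhanced. Your volume correction assumes an even distribution that those puncta will not have.

Keep dnm1Δ as a shape control, and include dnm1Δ mgm1Δ, thought to have an interrupted matrix, to examine any remaining clustering. Remove DNM1 before either fusion gene to protect mitochondrial DNA. Check for tubules and absent fission at ten-second intervals.

Induce your enzyme for roughly 90 minutes, then track punctum number, spread and location for at least another 90. Score the fraction of buds receiving any punctum in 150–300 cells per strain, and repeat the comparison at matched initial counts.

If the tubular mutants cluster puncta more slowly and transmit them more often, remodeling is implicated. Remember that both also lack fusion, and that Mgm1 affects cristae. The supporting evidence comes from a single model protein, so first check in your wild-type movies that your enzyme's puncta merge.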